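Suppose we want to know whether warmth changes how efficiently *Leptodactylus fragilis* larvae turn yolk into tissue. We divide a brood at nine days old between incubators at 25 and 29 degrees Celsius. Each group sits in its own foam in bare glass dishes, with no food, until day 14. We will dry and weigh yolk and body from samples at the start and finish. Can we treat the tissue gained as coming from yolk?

Data like these come from dissecting some siblings at the beginning and others at the end, because no larva can be dried twice. The changes in the averages give us a budget, provided that no food enters it.

When is that assumption in doubt? Move this species into water at about 12 days old, and two days later the guts are full of brown material, even though nobody fed them. They probably swallow something there, so you would need to examine the guts before crediting growth to yolk alone.

Now look at where our animals live. Both groups remain in their own foam, on bare glass, and we finish on day 14. Under those conditions we can treat this species as non-feeding to about 18 days old. Whatever fills the guts of larvae in water has no bearing on our comparison.

We therefore do the ordinary calculation. For each temperature, divide the gain in yolk-free dry mass by the loss of yolk dry mass, repeat across broods, and compare the efficiencies.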